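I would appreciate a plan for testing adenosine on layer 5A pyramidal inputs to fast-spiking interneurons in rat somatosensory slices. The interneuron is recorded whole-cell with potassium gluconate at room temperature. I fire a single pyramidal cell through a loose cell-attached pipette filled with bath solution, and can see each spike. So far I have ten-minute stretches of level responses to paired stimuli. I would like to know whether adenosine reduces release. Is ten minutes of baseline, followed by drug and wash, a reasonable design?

Most people would take a short baseline, apply adenosine and wash it out, and that is the right design here.

It becomes misleading at this connection when the pyramidal cell is recorded whole-cell. Presynaptic dialysis appears to raise release, nearly doubling the EPSP over 20–30 minutes and potentially masking an inhibitor. Your loose cell-attached pipette leaves the pyramidal membrane intact, so that cell is not being dialysed. You have no reason to add a half-hour wait or to replace partners to trace a drift.

1. Evoke two spikes at 10 Hz every ten seconds. Check that both occur on each sweep, so that a missed spike is never scored as a release failure.

2. Collect your ten-minute baseline, which gives 60 sweeps. Plot five-sweep averages and confirm that they are level, as you would in any pharmacology experiment.

3. Apply adenosine, let the bath exchange and the response settle, and collect another 60 sweeps. Then wash and measure recovery in the same way.

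4. Track the interneuron's membrane potential, input resistance and access resistance. Keep the potential consistent, and drop recordings in which access changes by more than 15%.

5. For each period, calculate the mean first EPSP including failures, the failure fraction, and the paired-pulse ratio as mean EPSP2 divided by mean EPSP1. Percentage inhibition is 100 × (1 − drug mean/baseline mean).

6. Interleave vehicle recordings on the same schedule. Compare changes within connections, and account for connections that come from the same animal.

A reversible fall in amplitude with more failures and a higher ratio would support reduced release. Interpret it alongside input resistance, because a postsynaptic change can shrink EPSPs and make small ones harder to detect. State your stimulation configuration in the methods, and go ahead with the schedule you proposed.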